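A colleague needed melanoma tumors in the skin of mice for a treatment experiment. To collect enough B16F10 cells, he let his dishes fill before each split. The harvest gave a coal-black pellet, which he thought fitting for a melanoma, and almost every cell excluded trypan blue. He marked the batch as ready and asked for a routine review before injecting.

Approving this batch would mistake living cells for cells that grow good tumors. Crowded B16F10 cultures turn dark and dendritic and tend to give small or missing tumors, while their dye exclusion can remain excellent. His full dishes and black pellet both point to that state. He should discard the culture, thaw another vial, and keep it below 80% confluence through three to five passages, using extra dishes to reach his cell number. He should look at the pellet after every centrifugation and proceed with one that is gray to white.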